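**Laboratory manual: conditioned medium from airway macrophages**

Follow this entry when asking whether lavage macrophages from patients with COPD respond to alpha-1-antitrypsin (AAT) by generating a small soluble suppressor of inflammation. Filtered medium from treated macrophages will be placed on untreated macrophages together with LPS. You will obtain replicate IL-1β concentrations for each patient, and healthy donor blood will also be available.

1. Start with native Zemaira in PBS, shielded from oxidants. In healthy human PBMCs, its filtrate reduces IL-1β release, while filtrates from oxidized Zemaira, Prolastin, recombinant or affinity-purified AAT do not detectably do so. Taking whichever AAT is stocked could make patients look unresponsive.
2. Process healthy PBMCs in parallel, because the effect is not established in patient macrophages.
3. Treat for 30 minutes at 4 mg/ml in serum-free RPMI, then use a 3 kDa filter. Any intact AAT left behind can lower IL-1β directly.
4. Make a baseline filtrate from PBS-treated cells and a carryover control from AAT alone. Resolve any suppression by the latter before interpreting results.
5. Add filtrates and 1 µg/ml LPS to fresh cells, and assay secreted IL-1β at six hours. In PBMCs, its mRNA does not detectably change.
6. Qualify any other product beside Zemaira in several donors, requiring a consistent drop from baseline beyond replicate scatter. Abundant thiols are insufficient evidence: activity likely depends on free Cys232, but could depend on something else that oxidation damages.
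7. If Zemaira fails in PBMCs, troubleshoot the lot and assay. If it succeeds, use that stock for the patient series.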